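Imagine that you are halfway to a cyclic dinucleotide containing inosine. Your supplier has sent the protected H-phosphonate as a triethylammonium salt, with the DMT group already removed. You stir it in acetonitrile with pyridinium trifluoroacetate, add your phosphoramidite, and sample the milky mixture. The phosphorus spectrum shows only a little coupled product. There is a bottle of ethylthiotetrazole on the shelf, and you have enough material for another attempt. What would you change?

That milkiness suggests undissolved salt, which another activator won't fix. Give it the detritylation treatment anyway, provided your protecting groups tolerate acid. Per millimole, use 12 mL of dichloromethane, 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane. After ten minutes, add 18 equivalents of pyridine. Evaporate, chase three times with dry acetonitrile, and wash nothing out. Now couple in acetonitrile without added activator, since the remaining pyridinium salt probably does that job. The evidence is slim, so watch your residue dissolve before adding amidite.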